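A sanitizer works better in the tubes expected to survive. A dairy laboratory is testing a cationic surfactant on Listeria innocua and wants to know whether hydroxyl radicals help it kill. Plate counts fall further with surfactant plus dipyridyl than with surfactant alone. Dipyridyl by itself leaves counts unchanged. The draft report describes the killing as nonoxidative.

The extra killing appears only when the chelator meets cells under membrane attack. That indicates an interaction, which a chelator-only tube cannot reveal. In such combinations, dipyridyl can raise the radical signal and DNA damage, so these counts cannot support "nonoxidative." Evidence for this reversal is narrow, and dipyridyl protects against some other membrane-active agents. Check your own organism as follows.

1. Expose at least three independent cultures to surfactant or solvent, each with 0, 250 and 500 µM dipyridyl.
2. Measure colony-forming units (CFU) and run flow cytometry with the radical probe hydroxyphenyl fluorescein, keeping unstained controls throughout.
3. Calculate log10(solvent CFU / surfactant CFU) at each chelator dose.
4. If fluorescence and killing both drop, radicals may contribute. Baseline fluorescence with continued killing suggests they are dispensable. Sustained or higher fluorescence makes the test inconclusive.
5. Whatever happens, compare both readouts with and without oxygen, omitting chelator. Use anaerobic starters and purged medium, and confirm that an obligate aerobe cannot grow. Undiminished killing means reactive oxygen is unnecessary, although it may contribute in air.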